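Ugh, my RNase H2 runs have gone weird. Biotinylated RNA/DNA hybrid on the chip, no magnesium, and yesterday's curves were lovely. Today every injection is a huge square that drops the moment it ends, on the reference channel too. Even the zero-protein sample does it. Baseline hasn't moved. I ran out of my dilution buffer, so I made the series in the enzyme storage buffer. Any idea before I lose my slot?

That's almost certainly a bulk refractive index jump from the storage buffer, most likely its glycerol. A square on both channels with no protein present is classic buffer mismatch, and the steady baseline suggests your hybrid is fine. Just 1% glycerol gives roughly 1,000 RU, too much to subtract cleanly.

Take some running buffer from the bottle feeding the instrument and remake the series in that. Run two or three buffer blanks, which should be nearly flat, then one middle concentration from yesterday. If it overlays, carry on.

If your top concentrations still jump, the enzyme stock is bringing in too much glycerol. Pass it through a spin desalting column equilibrated in running buffer, which takes about ten minutes, and recheck the concentration. With no column handy, give every sample, the blanks and the running buffer the same small percentage of storage buffer, then prime.

Do check whether the storage buffer contains magnesium, since that would let the enzyme nick the hybrid, possibly without much loss of mass. If it does and your test injection looks different from yesterday's, capture fresh hybrid on a spare flow cell.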